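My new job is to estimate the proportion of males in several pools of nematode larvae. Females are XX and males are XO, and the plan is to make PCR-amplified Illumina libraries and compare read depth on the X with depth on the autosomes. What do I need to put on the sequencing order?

I need known females too, matched for stage and protocol, because females can look partly male. In amplified libraries, XX *Strongyloides ratti* larvae give an X:autosome ratio around 0.7, which the usual formula reads as 60% males. That figure rests on one dataset, and results differ between labs, so I must measure my own female ratio, b. If it falls short of 1, I'll try 2(1 − R/b) for the male fraction of a pool with ratio R. If it is close to 1, I'll keep 2(1 − R).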